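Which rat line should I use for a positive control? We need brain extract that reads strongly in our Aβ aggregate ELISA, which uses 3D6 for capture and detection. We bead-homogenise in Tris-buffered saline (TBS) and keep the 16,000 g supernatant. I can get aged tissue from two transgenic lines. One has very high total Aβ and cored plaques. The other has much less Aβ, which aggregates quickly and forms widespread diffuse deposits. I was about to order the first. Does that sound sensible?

Best answer: Most people would start with the line richest in total Aβ, but that can put the candidates in the wrong order. Dense cores mostly end up in the pellet. Diffuse deposits probably break up during homogenisation into fragments that stay suspended at 16,000 g. Your second line could therefore give more signal, even if rapid aggregation has left it with few small oligomers. At 100,000 g those fragments sediment and the order can reverse.

I would favour the diffuse line for your spin, but the mouse evidence is thin and rats may differ, so pilot both. Homogenise identically, split each 16,000 g supernatant, and spin one part at 100,000 g. Assay both parts in dilution series to get concentrations C16 and C100. Choose the line with the larger product of 16,000 g supernatant volume and the dilution factor that reaches your target signal.

If the sedimentable share, 1 − C100/C16, is high, your control is a suspension. Mix while dispensing, skip further clarification, and check both aliquot agreement and recovery after freezing.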